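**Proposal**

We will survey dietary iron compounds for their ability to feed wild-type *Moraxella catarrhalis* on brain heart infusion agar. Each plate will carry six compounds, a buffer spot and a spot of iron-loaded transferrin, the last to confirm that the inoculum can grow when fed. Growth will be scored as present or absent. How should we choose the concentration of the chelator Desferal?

**Review**

The transferrin spot reports an outcome without identifying its route, which invites crediting the wrong one. In fly neurons, similarly, calcium signals can persist with almost no spiking, probably through slow depolarisations. With just enough Desferal to clear the background, transferrin feeds even cells lacking its receptor, probably by shedding iron.

That may well happen here, but it misleads only someone making a claim about the receptor. This spot merely certifies a viable inoculum, and growth by either route does so. Titrate with wild type and take the lowest concentration that suppresses the lawn, probably 20 µg/ml. Score each compound against the buffer spot.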